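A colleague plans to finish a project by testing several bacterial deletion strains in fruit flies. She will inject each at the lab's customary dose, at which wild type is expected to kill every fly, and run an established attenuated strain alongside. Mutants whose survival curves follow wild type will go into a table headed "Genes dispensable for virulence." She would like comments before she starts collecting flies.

The design can identify mutants that kill late at the customary dose, but it cannot support the table's heading. In adult male Drosophila kept at 25°C, an injected Providencia alcalifaciens mutant can track wild type at about 30 colony-forming units and yet kill later, and kill fewer flies, at about 10. The evidence reaches no further than one strain background, so she should find out whether her own mutants do this.

Her attenuated control is worth keeping, but it does not validate the negatives. A fully lethal dose can reveal one strain's delay while showing nothing for another that differs at a smaller inoculum.

I suggest the following changes.

1. Lower the wild-type dose until a few flies survive. If about 30 cells kill all flies within three days, about 10 is the place to start, aiming for something like one survivor in twenty around day four. If all still die, go lower.
2. Compare each mutant with wild type at this dose as well as the customary one, matching viable counts. This is the change that matters most.
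3. Use over 50 flies in each group and include a buffer control. Record survival every 2–6 hours for about four days, then compare curves at each dose by log-rank test.
4. Repeat any difference found only at the lower dose, with both strains injected on the same day and each inoculum plated. Fewer live cells in the mutant suspension could produce a misleading gap.
5. Report low-dose attenuation if the gap survives that check, and complement the mutation before attributing it to the gene. Make no attenuation claim if the gap closes.
6. List mutants that overlap throughout under "No difference detected," with the doses stated.

She will have longer follow-up and proportionally more variation in the inoculum, but that is a reasonable price when the alternative risks dismissing a contributing gene. I recommend that she begin with the wild-type titration and collect enough flies for two doses.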